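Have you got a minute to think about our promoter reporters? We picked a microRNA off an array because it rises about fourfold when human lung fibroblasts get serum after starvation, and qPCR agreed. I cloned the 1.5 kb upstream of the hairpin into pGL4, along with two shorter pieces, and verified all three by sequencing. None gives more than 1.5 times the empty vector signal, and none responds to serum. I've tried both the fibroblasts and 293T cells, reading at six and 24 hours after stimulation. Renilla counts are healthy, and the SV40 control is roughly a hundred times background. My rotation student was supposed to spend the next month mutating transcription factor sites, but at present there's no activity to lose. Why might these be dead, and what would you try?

My bet is that you haven't cloned the promoter. MicroRNA transcription often starts many kilobases from the hairpin, and your controls show that the assay works. I'd hold the mutagenesis and consider three explanations, likeliest first:

- The start site is elsewhere, perhaps at a host gene promoter. Look for same-strand FANTOM CAGE peaks, H3K4me3 and nascent transcription in fibroblasts. Confirm by 5′ RACE, which Drosha knockdown makes easier, then clone roughly 1 kb upstream to 100 bp downstream.
- The signal isn't a genuine miRNA from this locus. Arrays and qPCR can both detect tRNA or rRNA fragments, and serum stimulates synthesis of both parents. Check MirGeneDB and search the mature sequence against those RNAs and T2T-CHM13, since a few miRNAs also match transcribed ribosomal DNA spacers largely missing from older assemblies. Whether those repeats supply the mature RNA is disputed, so compare locus-specific precursor reads before abandoning your locus. If the miRNA looks doubtful, test Dicer dependence or AGO2 association before cloning again, though neither identifies the source.
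- Serum acts through a distant enhancer or after transcription, so even the right promoter might not respond.

Have your student do the database checks first, then measure pri-miRNA and mature RNA at 0, 0.5, 1, 2, 6 and 24 hours after serum, with FOS as a positive control. If the primary transcript rises, pursue the promoter, adding nearby H3K27ac regions if needed. If it stays flat or is undetectable, investigate identity, processing and stability.

For the next reporters, use destabilised luc2P, include a serum response element control, and read at two to six hours.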